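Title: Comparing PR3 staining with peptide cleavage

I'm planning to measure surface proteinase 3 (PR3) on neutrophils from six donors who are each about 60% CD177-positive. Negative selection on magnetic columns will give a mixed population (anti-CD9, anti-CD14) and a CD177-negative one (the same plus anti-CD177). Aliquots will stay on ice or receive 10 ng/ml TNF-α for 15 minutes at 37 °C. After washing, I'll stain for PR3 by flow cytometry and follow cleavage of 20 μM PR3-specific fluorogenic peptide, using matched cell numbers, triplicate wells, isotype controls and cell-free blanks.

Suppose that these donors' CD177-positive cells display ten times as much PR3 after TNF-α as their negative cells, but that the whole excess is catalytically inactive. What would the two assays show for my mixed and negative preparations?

Fluorogenic peptide assays are built around purified enzyme, where the amount of enzyme is fixed, substrate reaches it freely and the initial rate counts active sites. Washed neutrophils meet the access requirement, since a small peptide readily reaches their surface. However, they also hold internal PR3 that can be mobilised.

One concern is therefore that antibodies and columns could activate the cells. Both preparations pass through columns, though, and the collected cells are those that escaped capture. The additional anti-CD177 binds cells that are then removed, leaving cells without its target. To distort the comparison substantially, handling would have to stimulate one preparation much more than the other, on top of their shared TNF-α treatment. A modest rise in both iced baselines is more likely.

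A second concern is that living cells could release PR3 during the cleavage measurement. Washing removes enzyme already secreted, and TNF-α alone mainly primes suspended neutrophils, causing little azurophil granule release. Both subsets also hold similar internal stores, so further release should add similar activity to each. It would have to dominate the signal to conceal an active surface excess, and it would not create a difference where none exists.

The calculation can therefore be taken directly. If a stimulated CD177-negative cell displays one unit of PR3, the mixed preparation averages 0.6 × 10 + 0.4 × 1 = 6.4 units. With an antibody that recognises PR3 regardless of activity, all of these count in staining, while only the shared one-unit baseline contributes to cleavage.

After TNF-α, the mixed preparation should show two flow peaks, with about 60% of cells tenfold brighter, and the negative preparation a single dim peak. Background-corrected arithmetic mean staining should differ about 6.4-fold, while blank-corrected cleavage rates should be about equal. Iced aliquots should generally give lower signals.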